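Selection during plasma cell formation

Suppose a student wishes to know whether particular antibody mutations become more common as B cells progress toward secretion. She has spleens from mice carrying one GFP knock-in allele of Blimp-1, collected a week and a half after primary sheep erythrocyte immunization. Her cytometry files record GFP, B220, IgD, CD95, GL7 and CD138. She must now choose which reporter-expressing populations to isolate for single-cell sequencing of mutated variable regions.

Split the GL7-low and GL7-negative cells by reporter brightness, keeping the bright cells and discarding the dim ones. Do this within the B220-positive, IgD-low, CD95-positive population. The bright cells are about as mutated as ordinary germinal center cells and seem to have lost GL7 while differentiating. The dim cells are mainly germline. A conventional GL7-high gate would remove the advanced stage the student needs, while accepting every green cell would dilute her sample with unmutated sequences.

She should also collect the GL7-positive dim and bright cells, giving three fractions. Wild-type germinal center cells fix the detection limit, and the appearance of CD138 helps locate the dim-to-bright boundary. The separate B220-intermediate, CD138-positive plasma cells are omitted because few are mutated so early.

Germinal center origin is inferred here from mutation, and the evidence is sparse. She should therefore test kept and discarded fractions against follicular cells. For in-frame, stop-free sequences, mutation load is 100 times germline mismatches divided by bases assessed, using quality scores of 30 or above. Other antigens, tissues or time points require fresh checks.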